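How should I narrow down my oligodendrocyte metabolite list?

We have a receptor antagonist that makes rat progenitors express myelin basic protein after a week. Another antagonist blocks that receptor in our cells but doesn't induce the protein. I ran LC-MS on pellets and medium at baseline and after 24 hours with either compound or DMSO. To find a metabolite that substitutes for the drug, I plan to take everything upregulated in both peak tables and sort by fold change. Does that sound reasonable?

Best answer: That overlap could delete your best candidate. A secreted metabolite may drop in the pellet yet remain too dilute to enter the medium table, failing both your filters. Fold change also rewards responses unrelated to myelin, and your second antagonist is the best tool for spotting those.

Remove medium components and changes also seen with DMSO, keeping significant losses as well as gains. Run ANOVA with Tukey's test across the three treatments. Your top tier contains metabolites for which the working antagonist differs from both other groups, and those two look similar. Other differences between the antagonists come second, and common responses come last.

Now reopen the raw medium files and integrate every candidate by m/z and retention time with the threshold off. Bump up anything that rises, even if it fell in the pellet. Don't strike off the undetectable ones.

Buy the precise molecules, because near homologs can behave differently, and titrate them against myelin staining and viability. The track record here is short, and plenty of losses just mean reduced synthesis. Before claiming secretion, exclude leakage and trace labeled precursors.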